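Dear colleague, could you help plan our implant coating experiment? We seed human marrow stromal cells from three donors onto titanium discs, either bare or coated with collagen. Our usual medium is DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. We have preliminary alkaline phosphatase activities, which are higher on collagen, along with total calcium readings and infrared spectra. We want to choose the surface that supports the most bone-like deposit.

First, give both surfaces the same phosphate supply. Alkaline phosphatase frees phosphate from β-glycerophosphate, so your coated discs may receive more. Exposure also drifts with donor, culture age and medium changes, moving osteoblast markers with it.

Drop that supplement. Blend 0.3 M dibasic and monobasic sodium phosphate approximately 4:1 to pH 7.4, sterile-filter, and dilute a hundredfold into your medium for 3 mM added. Feed twice weekly for four weeks. Run cell-free discs alongside, plus induced cultures with no extra phosphate if you collect RNA.

Then judge composition, because more calcium can mean poorer mineral and infrared can overlook precipitation. Rinse and fix using Tris-buffered saline, scrape into 1 M HCl, leave for 48 hours at 37 °C, and spin. Assay calcium by o-cresolphthalein complexone and phosphate by malachite green. Report both, and distrust molar Ca:P values substantially under 1.63. Confirm the phase by X-ray diffraction.

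This approach has worked unevenly between laboratories, and the dose was established on plastic. Retitrate on your discs, monitoring phosphate in the medium you remove.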